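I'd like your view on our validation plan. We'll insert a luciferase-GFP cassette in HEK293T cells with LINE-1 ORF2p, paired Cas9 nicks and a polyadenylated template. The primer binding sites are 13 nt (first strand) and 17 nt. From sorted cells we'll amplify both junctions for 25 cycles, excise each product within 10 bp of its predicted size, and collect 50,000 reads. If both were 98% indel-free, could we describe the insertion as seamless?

Your purification selects for the answer you hope to get. That matters most when an enzyme can begin somewhere other than the designed site, because its own affinities compete with primer pairing. Products from the other start have a different length, and vanish in a narrow size cut.

In your system, the likely alternative is the poly(A) tail. ORF2p binds it readily and can extend a mismatched flap, which probably explains first-strand junctions carrying tens of extra bases. Deletions of 40–80 bp occur as well. Both would survive sorting and then be left in your gel, so 98% would describe only molecules that were already about the right size.

You couldn't claim seamless insertion from that. With a 13 nt site, the first-strand junction may really be just 50% clean, while its partner exceeds 95%. Cut broadly, say 100 bp either side, widen the analysis window to match, and divide clean reads by all quality-passing reads for each junction. If sequence from between the binding site and the tail dominates the errors, move to 30 nt sites and measure again. The evidence is slim, but about 80% is a reasonable hope, with no appreciable loss of insertions. At 50 nt, efficiency suffers.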